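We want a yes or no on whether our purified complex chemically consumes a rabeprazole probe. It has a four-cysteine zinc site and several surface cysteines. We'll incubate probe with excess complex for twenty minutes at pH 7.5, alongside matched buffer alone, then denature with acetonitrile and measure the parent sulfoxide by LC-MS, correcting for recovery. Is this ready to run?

Most people would worry that rabeprazole decomposes unaided, but your matched buffer accounts for that.

A subtler issue is that the product can change hands, and a transferable tag may finish far from where it reacted. Free thiols can release this probe's disulfide adduct or carry it to another subunit. Anyone identifying the target from gel bands therefore needs N-ethylmaleimide present throughout a brief labelling.

That error requires a conclusion resting on the adduct's position or survival, whereas yours rests on how much parent remains. Exchange may well happen in your tubes, but activation has already removed the sulfoxide oxygen, and thiols cannot put it back. Wherever the probe goes next, it still counts as consumed. Run the assay as planned, without a thiol blocker.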